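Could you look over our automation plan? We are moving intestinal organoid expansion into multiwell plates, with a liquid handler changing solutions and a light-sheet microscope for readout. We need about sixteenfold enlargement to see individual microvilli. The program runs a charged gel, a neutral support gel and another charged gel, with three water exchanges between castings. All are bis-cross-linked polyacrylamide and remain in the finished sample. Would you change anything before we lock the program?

Add an incubation after each of the first two gels: 0.2% ammonium persulfate and 0.2% TEMED in water, free of monomer, for 2.5 hours at 37 °C with mild shaking. Program two half-hour water washes afterward, the first at 37 °C and the second at ambient temperature.

Whatever the vessel, bis gels keep tethered vinyl groups that water exchanges cannot remove. Unless radicals consume them first, the following gel can graft onto them, which may limit or skew swelling. The improvement needs measuring for your recipe, so reserve untreated wells and compare expansion and brush border distortion.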